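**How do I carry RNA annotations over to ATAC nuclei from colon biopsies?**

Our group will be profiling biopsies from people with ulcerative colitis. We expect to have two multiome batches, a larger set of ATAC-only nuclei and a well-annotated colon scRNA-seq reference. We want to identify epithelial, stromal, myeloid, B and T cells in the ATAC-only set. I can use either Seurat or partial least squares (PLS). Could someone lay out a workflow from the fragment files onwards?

**Best answer:** Use the multiome cells as a bridge, and start with gene activity, which is accessibility pooled by gene. In healthy human bone marrow, the standard peak input mislabels broad types noticeably more often with either of your tools, while the two have similar error on gene activity. Less noise after pooling is a plausible but unverified explanation. Peaks might also catch up with more tuning or a larger bridge.

Colon, disease and standalone ATAC all fall outside where that advantage is established, so include the check below.

First, count fragments per gene in both the bridge and the query. The gene body plus 2 kb upstream is a common choice. Use exactly the same gene definitions and normalization for both.

If you choose Seurat, calculate the bridge's ATAC reduction from that matrix, project your query into it, and then transfer the reference labels.

If you choose PLS, these settings are serviceable, though not shown to be superior:

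1. Make one column per label, with +1 for reference cells carrying it and −1 for the rest.
2. Fit a model on reference RNA, beginning with as many components as labels.
3. Predict scores from bridge RNA and rescale them as in the Φ-Space package. Leave them continuous.
4. Train a second model to predict those scores from bridge gene activity.
5. Run it on the query, rescale again, and assign each nucleus its top-scoring label.

To check the input, annotate your two multiome batches from RNA, matching names to the reference. Bridge through one and predict the other from its ATAC alone, once with gene activity and once with your peak pipeline. Keep the cells and reference unchanged, then reverse the batches. Compare the error for each type and the mean across types. That tells you which input does better on those batches, but not why.

If peaks consistently win on your five types, use them, and if it's a tie, either will do. Otherwise, label the biopsies with gene activity.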